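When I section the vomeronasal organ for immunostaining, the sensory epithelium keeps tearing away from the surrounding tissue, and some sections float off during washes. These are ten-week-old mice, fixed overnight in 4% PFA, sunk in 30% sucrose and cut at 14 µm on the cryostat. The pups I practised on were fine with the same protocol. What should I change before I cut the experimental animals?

Add a decalcification step. By ten weeks the capsule around the VNO is hard bone, whereas in pups it is soft enough to cut. The bone catches on the blade, tears the epithelium away and sticks poorly to the slide.

I would try this on one spare adult:

1. Fix as before, ideally after perfusion. Trim away the incisors and excess bone, leaving the VNO in its capsule, and rinse in PBS.
2. Decalcify in 0.5 M EDTA, pH 7.4 to 8, rocking at 4 °C in at least 20 volumes, changed daily. Allow two to three days for a trimmed VNO, or a week or more for a whole snout. It is ready when spare bone bends easily and a fine needle enters without grittiness. Avoid acid decalcifiers, which can damage epitopes.
3. Wash well in PBS and sink in 30% sucrose. Soak for an hour or two in equal parts sucrose and OCT before embedding, with a brief, gentle vacuum to clear air from the lumen.
4. Cut at 14 to 16 µm and about −20 °C with a fresh blade, onto charged slides such as Superfrost Plus.
5. Dry the slides for at least an hour at room temperature, and wash them flat with gentle pipetting.

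Look at a few sections before staining. Tears with scoring or a gritty sound mean the tissue needs longer in EDTA, while holes around the lumen suggest poor OCT infiltration. If intact sections lift later, dry them overnight or use gelatin-coated slides. Boiling antigen retrieval also strips sections, so try 70 to 80 °C for longer if you need it.

If time is short or an antibody dislikes the treatment, peel off the bony capsule under a dissecting microscope instead, though this takes practice. Test your antibodies on the trial tissue, then give every experimental animal the same fixation and EDTA times.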